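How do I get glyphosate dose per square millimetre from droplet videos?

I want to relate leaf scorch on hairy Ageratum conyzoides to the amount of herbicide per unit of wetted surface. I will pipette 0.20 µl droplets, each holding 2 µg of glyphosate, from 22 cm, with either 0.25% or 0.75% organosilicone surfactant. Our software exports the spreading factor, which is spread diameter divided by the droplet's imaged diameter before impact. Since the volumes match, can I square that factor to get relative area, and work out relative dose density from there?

Best answer: Check the droplets for air bubbles, then divide the dose by directly measured wetted area. With pipetted glyphosate on this leaf, 0.75% wets roughly a tenth to a third more surface than 0.25%, yet has the lower spreading factor. Your shortcut would assign the denser deposit to the wrong mixture. Bubbles swelling the airborne diameter are the probable reason.

Film about 20 droplets per mixture from 22 cm, looking inside each and comparing its diameter with the 0.726 mm expected for 0.20 µl. If clear droplets miss that value, check the image scale and weigh a batch. If you see bubbles, first try dispensing differently or excluding those droplets, and confirm the volume by weight. Then trace settled footprints at one fixed time and divide 2 µg by each area.

Comment: Can I count on that making the comparison fair?

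Reply: No, it is unproven. A bubbly droplet can land as a film and burst widely, flattering the frothier mixture. Record which droplets held air, and base your dose densities on the traced areas of the clear ones.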